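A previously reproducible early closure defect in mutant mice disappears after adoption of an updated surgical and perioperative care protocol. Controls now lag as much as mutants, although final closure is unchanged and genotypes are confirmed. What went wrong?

My best bet is that the update added bupivacaine at the wound site. It can slow early closure for days and erase the controls' advantage without changing the final closure day. This varies between labs, so confirm it in your mice. Compare the protocols and drug records for these changes, in order:

1. If local anaesthetic infiltration was added, especially with adrenaline, ask your vet about systemic analgesia instead.
2. An NSAID, such as meloxicam or carprofen, or a steroid could slow controls by dampening early inflammation that mutants already lack. Ask about substituting buprenorphine.
3. New splints or adhesive dressings restrict contraction, potentially removing the controls' advantage. Restore the previous covering.
4. Residual antiseptic can delay healing. Rinse with saline.

Test both genotypes with and without the leading suspect, maintaining the same systemic analgesia throughout and measuring blind through day 5. If omitting it speeds up controls and restores the gap, it was masking your defect. If the gap stays closed, compare the complete protocols, including warming and housing. An NSAID effect would suggest your gene acts through prostaglandins.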